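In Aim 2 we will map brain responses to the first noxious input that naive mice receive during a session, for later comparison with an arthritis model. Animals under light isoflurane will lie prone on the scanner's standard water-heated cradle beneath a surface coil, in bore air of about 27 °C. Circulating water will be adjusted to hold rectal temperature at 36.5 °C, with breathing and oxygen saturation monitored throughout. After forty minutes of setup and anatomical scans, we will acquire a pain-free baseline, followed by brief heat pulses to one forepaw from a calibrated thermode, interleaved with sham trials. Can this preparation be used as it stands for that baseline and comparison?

A normal rectal temperature with stable breathing and oxygenation would usually be taken to show that the mouse is comfortable and the baseline is neutral. Isoflurane blunts responses and alters vascular coupling, but light anesthesia is workable and will be shared by both groups. Sham trials cover timing and equipment artifacts, and a calibrated thermode defines the intended stimulus.

For the baseline to be painful anyway, something else must be stimulating nociceptors, and the cradle is a concrete candidate. An anesthetized mouse has impaired thermoregulation and loses heat quickly into air at 27 °C. With warmth supplied mainly from below through a small contact area, the surface must be hotter than the core, possibly by several degrees. Adjusting the water solely to satisfy the rectal probe puts no limit on that difference. Heat nociceptors begin responding in the low forties Celsius, and prolonged contact can sensitize skin. A prone mouse rests its abdomen and hairless paws on that surface and cannot move away.

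A well-coupled cradle might hold the target at a harmless temperature, but nothing measured here establishes that. Normal core temperature and oxygen saturation are entirely compatible with overheated skin. If it happens, the first thermode pulse would follow up to forty minutes or more of noxious input, with sensitization or descending inhibition already engaged. Sham subtraction would not undo that change in responsiveness. Inflamed paws may also have lower heat thresholds, so the same cradle could affect arthritic mice more strongly.

The preparation should not yet be treated as giving a pain-free baseline. The risk is credible, although its size depends on this particular cradle. Measure the temperature where skin meets the surface throughout a full pilot session, including warm-up. Then keep that interface at or below about 38 °C in both groups, supplying any missing heat with warmed bore air.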